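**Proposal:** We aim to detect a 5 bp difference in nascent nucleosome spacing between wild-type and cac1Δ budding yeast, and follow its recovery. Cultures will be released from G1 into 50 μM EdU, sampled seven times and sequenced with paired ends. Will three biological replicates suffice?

**Review:** Every replicate combines the genetic difference with a label. When label and perturbation interact, repetition only makes the bias more precise. In endothelial cells, a labelling antibody and an actin drug each barely affect fusion between secretory granules, but together greatly increase it.

Your pairing is EdU and cac1Δ. Wild type tolerates this dose, but qualitative evidence shows that the mutant can suffer checkpoint activation and a severely impaired S phase, for reasons unknown. Slow recovery could be wrongly blamed on the deletion alone.

Change the labelling first. Grow both strains in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, release into light medium, and purify replicated nucleosomal DNA on CsCl gradients. Because enrichment falls from about 20-fold to 6-fold, choose the replicate number from the variation in a density-labelled pilot.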